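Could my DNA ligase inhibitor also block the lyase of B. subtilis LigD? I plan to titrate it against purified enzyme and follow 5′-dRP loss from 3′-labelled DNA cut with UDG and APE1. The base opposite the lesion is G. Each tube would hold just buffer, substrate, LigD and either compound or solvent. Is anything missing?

Yes, you need 0.64 mM MnCl₂ and 10 µM dCTP. The lyase reaction itself uses neither, but LigD must fill this gap before release becomes detectable. Without them, even your solvent control will look inhibited. With them, expect partial release, counting sealed products.

A compound that blocks filling would also lower that signal. To bypass synthesis, anneal a gapless nick whose labelled downstream strand carries an extra, unpaired, 5′-phosphorylated deoxyuridine, and treat with UDG alone. LigD removes the resulting dangling dRP without cofactors. Retest any apparent inhibition on that substrate.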